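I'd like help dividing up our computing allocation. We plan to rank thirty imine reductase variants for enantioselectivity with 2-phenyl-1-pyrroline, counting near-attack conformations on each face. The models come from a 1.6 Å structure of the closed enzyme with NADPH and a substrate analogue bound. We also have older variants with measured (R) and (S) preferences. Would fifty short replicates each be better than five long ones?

People usually worry first about starting from the wrong protein conformation, but your closed, occupied structure largely takes care of that. I'd look instead at where the measurement stops. Both schedules record a preliminary state, and repetition cannot reveal an obstacle that arises after it. A filament-forming enzyme altered at its interface can look normal on gels yet appear mostly as dimers by electron microscopy, possibly because dilution or freezing asks more of its contacts.

Your preliminary state is the aligned imine, and the harder demand is hydride transfer to a carbon bearing a phenyl ring. In epoxide hydrolases, such rings leave even extensively sampled counts no better than chance, probably because the deciding clashes and orbital alignment belong to the transition state. I can only suspect this for your enzyme, but you could get tight error bars around the wrong enantiomer.

Before budgeting replicates, then, test whether counting works with a conjugating group on the reacting atom. Run the parent and your older variants, and require correct reversals, since always guessing the parent's preference can score deceptively well. If counting fails, spend the allocation on both competing transition states in DFT clusters of roughly 300–350 atoms. Put those through the same test, treat gaps within their error as ties, and rank as many candidates as you can afford.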